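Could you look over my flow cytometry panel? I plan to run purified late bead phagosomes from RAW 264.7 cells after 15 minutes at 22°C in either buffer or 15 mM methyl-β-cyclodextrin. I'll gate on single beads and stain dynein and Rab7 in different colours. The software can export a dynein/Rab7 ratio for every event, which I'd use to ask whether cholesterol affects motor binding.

Export the two channels separately. Cyclodextrin can wash away about half the Rab7 while dynein remains attached, so your ratio could double without any new motor. Not every lab sees this, so test it on your material. Collect equal numbers of single-bead events, subtract background, and compare each channel's median with its mock value across independent preparations. If both drop, read that as motor loss. If Rab7 alone drops, report dynein per event, then assay motility and use microscopy to look for reduced clustering, which total fluorescence cannot reveal.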